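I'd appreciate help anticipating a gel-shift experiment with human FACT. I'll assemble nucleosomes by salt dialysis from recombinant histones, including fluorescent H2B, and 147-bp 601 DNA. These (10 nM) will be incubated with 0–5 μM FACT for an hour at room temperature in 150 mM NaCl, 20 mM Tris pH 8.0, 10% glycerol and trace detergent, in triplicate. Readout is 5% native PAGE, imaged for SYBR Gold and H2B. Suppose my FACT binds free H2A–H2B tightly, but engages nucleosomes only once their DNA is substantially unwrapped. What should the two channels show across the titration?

The detail that stands out is the 601 sequence, which holds the octamer unusually tightly and could suppress binding that depends on unwrapping. However, natural-sequence nucleosomes also stay mostly wrapped at room temperature in 150 mM NaCl. Their ends breathe briefly, but substantial unwrapping is rare, and nothing in your reaction drives it. A weaker sequence might give a little more binding at the top concentrations, but 601 is giving you the behaviour expected of an intact nucleosome.

Both channels should therefore look essentially unchanged from 0 to 5 μM FACT. SYBR Gold will show the nucleosome band at constant position and intensity, with no appreciable supershift or growth in free DNA. H2B fluorescence will coincide with that band and stay there, with no progressive conversion to hexasomes or tetrasomes.

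If your preparation contains a little free H2A–H2B, FACT will capture it, giving a faint H2B-positive band without DNA. Tight dimer binding will not appreciably strip the nucleosomes, because the surfaces FACT needs are covered by wrapped DNA.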